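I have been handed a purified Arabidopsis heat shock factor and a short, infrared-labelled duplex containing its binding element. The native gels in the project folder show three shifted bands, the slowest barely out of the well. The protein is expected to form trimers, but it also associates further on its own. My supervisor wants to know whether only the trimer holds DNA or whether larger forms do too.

I need a mass and a DNA signal from the same band. Native mobility mixes size, shape and charge, so another shift won't settle this.

Light glutaraldehyde fixation followed by cold SDS-PAGE could. Although glutaraldehyde reacts poorly with duplex DNA, mildly fixed p53 carries a short duplex through such a gel. That is established only for human and mouse p53, so I must first compare fixed, unfixed and probe-only lanes. Dye that accompanies my protein only after fixation would show retention.

I'll titrate fresh glutaraldehyde from 0.01% to 0.5% and take a low dose that captures the trimer, since excess distorts migration. I'll bind for 15 minutes at 25°C, fix for 20 minutes, add SDS buffer without heating, and run a 4–12% MOPS gel at 4°C. Then I'll scan the dye, stain the protein and overlay the images.

The markers will size each assembly, and the dye will show which ones carry DNA. Stain alone cannot do that, because this protein associates unaided. I'll include a DNA-free lane for comparison.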